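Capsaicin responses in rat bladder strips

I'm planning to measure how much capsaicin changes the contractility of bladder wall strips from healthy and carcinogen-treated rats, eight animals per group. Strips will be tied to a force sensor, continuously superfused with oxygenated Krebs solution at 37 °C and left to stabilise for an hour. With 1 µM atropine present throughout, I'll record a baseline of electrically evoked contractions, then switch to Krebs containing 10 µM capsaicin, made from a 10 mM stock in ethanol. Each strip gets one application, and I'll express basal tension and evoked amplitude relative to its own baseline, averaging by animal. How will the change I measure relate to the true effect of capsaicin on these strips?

Our sensor reads total force, so let's ask what would move it if capsaicin did nothing. The switch also introduces ethanol, but a thousandfold dilution gives 0.1%, about 17 mM. Substantial effects on bladder muscle generally need more, so we'd expect a few percent at most, as a rough estimate. That would matter only for a very small capsaicin response, and a vehicle-only strip would show it.

We could also mistake drift for a drug effect. After an hour's stabilisation, though, drift over several minutes should be slight, provided both solutions are equally warm and oxygenated. Without capsaicin, we'd see an almost flat baseline and steady evoked contractions.

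Could desensitisation hide the response? Capsaicin releases sensory neuropeptides, whose contractile action survives atropine and then fades. Because each strip gets one application, we capture its full first response.

So our measured change should closely reflect the true effect of 10 µM capsaicin under muscarinic blockade, in both groups. We'd expect a transient rise in basal tension, and we should measure each evoked contraction from the tension immediately before it, at matched times, so that the rise isn't counted twice.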